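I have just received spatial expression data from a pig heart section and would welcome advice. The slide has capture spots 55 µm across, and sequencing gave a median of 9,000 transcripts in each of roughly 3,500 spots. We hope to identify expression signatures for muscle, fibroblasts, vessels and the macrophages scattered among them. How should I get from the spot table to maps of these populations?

Most people would begin by factoring the spot table as it stands, and that is right here. Independent component analysis (ICA) can separate overlapping signatures even though each spot covers several cells.

Pooling into larger units matters when tiny bins from a limited imaging panel hold so few molecules that components collapse onto individual genes. Your spots contain thousands of transcripts, so that sparsity is absent and there is no reason to regrid.

Remove spots outside the tissue, normalize with sctransform, and run FastICA with about 100 components. Flip each to make its most extreme weight positive, then keep those whose kurtosis exceeds 3. List the genes whose loadings lie three or more standard deviations from the component's mean, and use them with the spatial map to assign a name. Combine redundant components, and drop artifacts, uninterpretable signals and those limited to a few spots.

Map each population using its component weights. If you also cluster the spots, interpret the clusters as tissue neighborhoods.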